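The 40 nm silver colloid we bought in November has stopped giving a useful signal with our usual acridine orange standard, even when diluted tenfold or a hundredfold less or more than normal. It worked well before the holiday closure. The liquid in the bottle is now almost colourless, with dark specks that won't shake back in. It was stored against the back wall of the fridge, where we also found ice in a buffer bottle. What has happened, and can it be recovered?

The colloid almost certainly froze, and it can't usefully be recovered. Growing ice crystals force the particles together irreversibly, so the specks are clumped silver and the pale liquid contains very few particles. That is why changing the dilution makes no difference.

- Replace the bottle and put the old one in silver waste. Sonication is unlikely to restore reproducible enhancement.
- If you need confirmation, run a UV-vis spectrum. The usual peak near 410 to 420 nm should be weak or absent.
- Store the replacement in the dark at 2 to 8 °C, away from the back wall, after checking the fridge with a min/max thermometer.

When it arrives, record its UV-vis spectrum and your usual acridine orange signal as benchmarks. If that signal is still poor, remake the dye and any aggregating salt.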